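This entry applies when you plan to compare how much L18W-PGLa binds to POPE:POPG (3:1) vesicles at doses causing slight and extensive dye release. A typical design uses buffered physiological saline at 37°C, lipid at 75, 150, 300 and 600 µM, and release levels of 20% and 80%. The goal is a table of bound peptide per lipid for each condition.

1. List total peptide P and lipid L in each incubation, before any dilution for reading. These are the conditions under which you need to know binding.

2. At each release level, fit P = x(L + W/K), where x is bound peptide per lipid, K is the partition coefficient and W is 55.3 M. Do not stop here. This K exceeds the tryptophan-derived value by up to about eightfold, and the mismatch leaves open which is nearer the truth.

3. Prepare dye-free versions of two or three listed mixtures as a pilot. Equilibrate for 1 hour, record stirred emission with 280 nm excitation, and subtract matching vesicle blanks to remove background.

4. Fit a peptide standard in buffer to a log-normal band near 355 nm. This defines the shape and brightness of free peptide.

5. Fit the mixtures to two log-normal bands, holding only the free band's position and width. Binding shifts emission, so look for the second band near 330 nm.

6. Calculate free peptide as F = standard concentration × (sample free amplitude/standard amplitude). Mass balance gives x = (P − F)/L, and K = xW/F.

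7. Centrifuge or ultrafilter identical mixtures and assay the vesicle-free liquid. This is the most important step, because it tests both estimates independently. Use the same buffer, temperature and incubation time, and include peptide without lipid to account for handling losses.

8. Extend the spectra to every listed condition. The spectral K follows no steady trend with either concentration and changes at least twofold with lipid, so one value cannot fill the table.

9. Avoid shortcuts. Dividing by eight is invalid because the gap is not constant. Setting x = P/L requires L far above W/K for the smaller coefficient, and spectra can indicate roughly half the peptide free even at 1 mM lipid.

10. Mark both coefficients as apparent. Keep the leakage fit for choosing doses between 75 and 600 µM lipid. Tabulate the spectral x, and switch to separation wherever step 7 contradicts it.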